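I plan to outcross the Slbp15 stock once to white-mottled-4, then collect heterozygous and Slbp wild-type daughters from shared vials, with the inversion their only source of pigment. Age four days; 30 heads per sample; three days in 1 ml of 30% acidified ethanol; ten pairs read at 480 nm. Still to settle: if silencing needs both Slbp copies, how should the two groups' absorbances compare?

The inversion places white beside pericentric heterochromatin, which silences it in some eye cells. Weaker silencing lets more cells make pigment, raising absorbance at 480 nm. If silencing needs both Slbp copies, losing one should suppress variegation and give redder eyes.

Both groups are females with one copy of the inversion, matched for age, head number and extraction. Shared vials also match temperature and crowding, to which variegation is sensitive.

One outcross leaves the Slbp15 chromosome's linked variants in place, and the wild-type sisters inherit its homologue, probably a balancer. Unlinked modifiers should distribute evenly, but a strong modifier on either of these chromosomes could shift the gap. Nothing here indicates one that would reverse the prediction, although attributing an observed difference specifically to Slbp would take a second allele or rescue.

The heterozygotes should give higher absorbance than their wild-type sisters, with a mean heterozygote-to-wild-type ratio above 1 across the ten pairs. The hypothesis does not fix how far above.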